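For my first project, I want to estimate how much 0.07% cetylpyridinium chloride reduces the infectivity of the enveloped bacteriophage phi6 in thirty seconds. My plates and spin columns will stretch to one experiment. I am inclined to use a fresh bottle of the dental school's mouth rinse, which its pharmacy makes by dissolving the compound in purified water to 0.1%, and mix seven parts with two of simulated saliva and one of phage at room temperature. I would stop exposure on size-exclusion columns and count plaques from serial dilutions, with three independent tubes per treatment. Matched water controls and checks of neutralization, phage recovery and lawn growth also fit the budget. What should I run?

Seven parts of 0.1% rinse in ten gives the 0.07% I want. A commercial mouthwash would be a poor source, since ethanol, flavour oils or other surfactants could damage the phi6 envelope themselves. This bottle contains only cetylpyridinium chloride and water, so water is a true matched control, and making my own solution would gain me little.

The thirty seconds depends on the columns stopping exposure. They work by holding back small molecules while virus passes, but my compound is at about 2 mM, where it can form micelles, and some might travel with the phage or with saliva components. Killing could then continue in the eluate. I think this is a modest risk, because micelles come apart as free molecules enter the resin. My neutralization check tests it directly, since fresh phage added to eluate from a phage-free rinse mixture would lose titre. The recovery check likewise covers phage sticking to the column, and the lawn check covers harm to the host.

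Simulated saliva and broth from the phage stock may bind some compound and weaken it, but they are the same in every tube and are part of the conditions my estimate describes. More likely, an enveloped phage at this concentration will leave few plaques or none. That would still answer my question with a minimum reduction, and spreading my plates over extra doses would weaken the one comparison I can afford.

I will run the experiment as planned with the fresh pharmacy rinse, three independent tubes per treatment, the water controls and all three checks. Provided the checks pass, I will report the log reduction against the column-processed water controls, or a lower bound set by my detection limit if no plaques appear.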